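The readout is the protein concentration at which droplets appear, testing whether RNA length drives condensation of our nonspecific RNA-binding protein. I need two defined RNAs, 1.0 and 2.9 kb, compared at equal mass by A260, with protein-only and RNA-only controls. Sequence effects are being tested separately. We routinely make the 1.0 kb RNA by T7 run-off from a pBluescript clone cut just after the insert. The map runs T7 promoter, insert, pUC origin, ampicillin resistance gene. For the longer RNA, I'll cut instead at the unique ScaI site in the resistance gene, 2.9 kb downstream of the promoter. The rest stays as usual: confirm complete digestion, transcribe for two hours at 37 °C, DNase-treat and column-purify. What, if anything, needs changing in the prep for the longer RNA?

The new cut raises little concern in itself. ScaI leaves blunt ends, which suit run-off transcription, the site is unique, and digestion will be confirmed. A length of 2.9 kb is well within the reach of T7 polymerase, and equal mass by A260 gives approximately equal nucleotide concentrations.

The routine prep, however, yields a defined RNA because the polymerase crosses only the insert and then falls off the end. A column is sufficient when there is essentially one product. The longer template adds 1.9 kb of vector, so the question is whether the polymerase can stop within it.

That stretch includes the pUC origin, which encodes the replication primer RNA II and, on the opposite strand, the small regulator RNA I. In pBluescript, a polymerase travelling from the insert through the origin towards the resistance gene moves in the RNA I direction. It therefore meets the RNA I terminator, a hairpin followed by a run of uridines, in its working orientation. T7 polymerase can terminate at such structures, although often inefficiently. The likely risk is full-length RNA mixed with a shorter species of roughly 2 kb, in a proportion that the map cannot predict.

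None of the remaining steps would catch this. Complete digestion does not prevent internal termination, DNase removes only the template, and the column retains both RNAs. A260 would then count both as 2.9 kb material. Neither the droplet controls nor the separate sequence tests would reveal the mixture. Since length is the variable under test, a substantial shorter fraction could shrink the difference in droplet threshold or assign it to the wrong length. Transcribing for longer would simply make more of both products.

The ScaI template can stay, but the prep needs size selection. I would isolate the 2.9 kb band from a denaturing gel using a non-modifying denaturant such as urea, and confirm that it runs as a single species before measuring A260. The 1.0 kb RNA should undergo the same purification and refolding, so that handling does not vary with length.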